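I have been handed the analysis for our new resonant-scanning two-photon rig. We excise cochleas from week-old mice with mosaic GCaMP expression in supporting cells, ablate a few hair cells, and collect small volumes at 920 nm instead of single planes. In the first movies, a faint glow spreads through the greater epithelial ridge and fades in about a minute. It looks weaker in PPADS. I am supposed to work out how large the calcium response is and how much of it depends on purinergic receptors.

These movies can get brighter in two ways. GCaMP responds to calcium, but injured epithelium also brightens without any indicator, presumably because ATP shrinks supporting cells and alters the optics. Both signals last about a minute and both are reduced by PPADS, so nothing I have yet separates them.

Above all, I need to ablate indicator-negative littermates at the same age, turn, depth, laser power, gain and lesion size. I will need several, since the glow appears only some of the time. The evidence for it is narrow and its size relative to GCaMP is unknown, so I must measure it on this rig.

I will then treat both genotypes alike.

1. I will stain for GFP to identify expressing cells, then outline them separately from diffuse patches on standard-deviation projections. Their non-expressing neighbours give me an extra comparison.
2. After subtracting background from a quiet region, I will take F₀ from the 30 seconds before ablation and calculate ΔF = F − F₀ and ΔF/F₀. A response must exceed baseline by three standard deviations and then decline. I must compare ΔF too, because dim baselines inflate ratios.
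3. For diffuse activity, I will count pixels above a fixed threshold suited to our noise, subtract the preceding 30-second running mean, and integrate positive deflections. I will exclude the deflection immediately after ablation and use regional traces for that period.
4. I will ablate fresh sites before and during PPADS within each cochlea, since pooling animals can hide the effect. Drug-free pairs will control for order.
5. I will inspect single cells, because staggered transients can average into a slow hump.

I can call the response calcium if it follows expressing cells and clearly exceeds the negative response. Its reduction by PPADS should also exceed that in negatives. Until then, I will write "PPADS-sensitive fluorescence increase".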